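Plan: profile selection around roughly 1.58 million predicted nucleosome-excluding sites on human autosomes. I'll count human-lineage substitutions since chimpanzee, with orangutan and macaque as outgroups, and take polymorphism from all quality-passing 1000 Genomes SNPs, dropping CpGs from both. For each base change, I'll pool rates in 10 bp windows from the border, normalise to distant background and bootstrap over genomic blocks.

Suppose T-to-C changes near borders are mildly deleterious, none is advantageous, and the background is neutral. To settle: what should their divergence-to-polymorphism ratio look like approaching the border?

I'll start with what the ratio cancels. A local change in T-to-C mutation rate scales divergence and polymorphism together, so what remains mainly reflects how readily variants go on to fix. Mildly deleterious changes can segregate for a while but rarely reach fixation, so divergence should fall more than polymorphism.

Should I worry that keeping all SNPs loads the denominator with rare, deleterious alleles? That would matter if I were estimating an adaptive fraction, since it can hide positive selection. Here nothing is advantageous, and those lingering alleles are precisely the signal I want. Removing them would pull the ratio towards one and weaken the test.

I also wonder about GC-biased gene conversion, which favours T-to-C fixation. It acts in the background too, so normalising each base change separately should largely remove it. To reverse the trend, it would need a border-specific excess strong enough to outweigh selection. Recombination generally varies over kilobases or more, and I have no reason to expect such an excess within tens of bases of these borders.

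I therefore expect the normalised ratio to sit near one far away and fall below one approaching the border, reaching its minimum where selection against T-to-C is strongest. Polymorphism should dip slightly and divergence more deeply. As a rough illustration, polymorphism at 0.95 of background and divergence at 0.75 would give about 0.8, though the actual depth depends on selection strength. I would keep the rare variants and read the dip as purifying selection.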